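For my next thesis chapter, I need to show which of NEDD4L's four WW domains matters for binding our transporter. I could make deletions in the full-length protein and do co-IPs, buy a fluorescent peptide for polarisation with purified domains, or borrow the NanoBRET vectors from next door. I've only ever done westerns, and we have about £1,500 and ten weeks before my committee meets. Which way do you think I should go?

I'd do the co-IPs, but with point mutations in full-length NEDD4L instead of deletions. That uses the skills you have and fits your time and money, while deletions can disturb the spacing and autoinhibition of the protein.

In each WW domain, change the conserved binding-site tryptophan (the second of the two) to phenylalanine or alanine. Make four single mutants and a quadruple, all in a background with the catalytic cysteine changed to alanine, so that NEDD4L doesn't drive degradation of your transporter. Check the numbering against your isoform, as some lack a WW domain. If the transporter has a PY motif, mutate its tyrosine to alanine as a negative control.

Spend the first two weeks getting the co-IP working with intact WW domains while you start cloning. Try one 10 cm dish of HEK293T cells per condition, harvested at 24 to 48 hours in 1% Triton or DDM with 150 mM NaCl and inhibitors. Elute at 37°C for 30 minutes in sample buffer, because transporters often aggregate when boiled. Aim to have sequenced constructs by week four and three independent repeats by week eight, normalised to captured bait. Allow roughly £600 for cloning and whole-plasmid sequencing and £600 for beads and antibodies.

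The likeliest complication is redundancy, with no single mutant losing much binding. WW3 and WW4 are common contributors, so make that double early. If needed, restore one domain at a time in the quadruple to show which is sufficient. Because NEDD4L folds back on itself, even a point mutation near its autoinhibitory contacts might expose other WW domains, so unchanged or increased binding doesn't rule out the mutated one. If binding rises, check that the PY mutation abolishes it and test that domain alone as a tagged fragment.

Polarisation is better if you need affinities and have a known motif, but purifying four domains for the first time could swallow your ten weeks, and it only shows what isolated domains can bind. NanoBRET is my fallback if the co-IP isn't convincing by week three, since it can catch interactions that don't survive detergent. You'd need to buy substrate and ligand, put the tag on a cytoplasmic end of the transporter and get your neighbours' help, but the same mutations would carry over.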